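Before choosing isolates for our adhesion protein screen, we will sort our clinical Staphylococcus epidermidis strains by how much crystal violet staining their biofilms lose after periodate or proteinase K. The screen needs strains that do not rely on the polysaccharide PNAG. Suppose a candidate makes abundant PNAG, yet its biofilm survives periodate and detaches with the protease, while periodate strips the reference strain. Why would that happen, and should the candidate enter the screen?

1. Hold the candidate back. Biofilms can need both PNAG and protein, and periodate misses some PNAG dependence despite working controls. One untested explanation is that it opens sugar rings but leaves the backbone uncut.
2. Apply dispersin B (200 µl, 20 µg/ml, 30 minutes, 30°C), because it cleaves PNAG.
3. Run periodate alongside, with buffer controls for each, because resistance appears in some labs and not others.
4. If dispersin B reduces staining beyond replicate variation, the biofilm depends on PNAG, so exclude the candidate.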